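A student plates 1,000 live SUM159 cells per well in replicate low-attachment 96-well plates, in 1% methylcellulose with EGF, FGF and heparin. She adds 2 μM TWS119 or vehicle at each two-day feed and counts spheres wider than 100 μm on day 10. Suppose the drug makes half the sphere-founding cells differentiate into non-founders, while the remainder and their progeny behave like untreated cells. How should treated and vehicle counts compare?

Let's start with what a sphere represents. If each founder makes one, the count is the number of founders multiplied by their chance of passing 100 μm by day 10. We halve the first term and leave the second alone, because the remaining founders and their progeny grow normally.

Could repeated dosing halve the pool again at every feed? That would require the remaining cells to keep responding, whereas we've supposed they behave like untreated cells. We therefore apply the loss once.

We should also consider whether spheres arise from clumping or merge as they grow, since either could hide a loss of founders. To erase a twofold difference, much of the count would have to come from such events. But 1% methylcellulose restricts movement, and even 50 spheres of 150 μm would cover only roughly 3% of the well's area. With a good single-cell suspension and gentle feeding, we expect little distortion.

So treated wells should contain about half as many spheres as vehicle wells, with a similar size distribution. If vehicle gives 40 per well, for example, we expect about 20 with TWS119.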